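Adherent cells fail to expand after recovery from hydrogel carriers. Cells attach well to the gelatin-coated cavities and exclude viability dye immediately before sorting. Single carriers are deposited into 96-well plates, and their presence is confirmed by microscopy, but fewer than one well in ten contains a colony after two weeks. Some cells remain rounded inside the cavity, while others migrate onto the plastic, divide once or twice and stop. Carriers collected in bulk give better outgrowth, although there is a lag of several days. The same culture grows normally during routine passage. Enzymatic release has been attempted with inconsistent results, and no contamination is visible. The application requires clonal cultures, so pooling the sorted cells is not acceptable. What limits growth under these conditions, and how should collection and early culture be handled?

The likeliest limit is poor survival at single-cell density, since bulk collection helps and even cells that escape the carrier stall. Sorting stress probably adds to the lag, while confinement may hold back the rounded cells.

- Support isolated cells first. Collect into 100 µL of warm medium containing 30 to 50% filtered conditioned medium and, if serum is used, 15 to 20% FBS. Coat wells with collagen or fibronectin, fill edge wells with PBS, and leave undisturbed for five days before half-medium changes.
- Reduce sorting stress, which a pre-sort viability stain cannot reveal. Use log-phase cells, low pressure, a large nozzle and under an hour out of culture.
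- Let cells migrate out unaided where possible. If many remain trapped, titrate collagenase in the destination well, then dilute it out gently, avoiding transfers.

To separate these causes, compare free cells at limiting dilution, unsorted carriers at limiting dilution and sorted carriers, each with and without conditioned medium. Poor growth of free cells implicates density, an extra loss in unsorted carriers implicates the carrier or loading, and a further loss implicates sorting.

If conditioned medium is insufficient, try growth-arrested feeders or 384-well plates. Image on day zero with a live-cell stain, because one carrier does not guarantee one cell.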